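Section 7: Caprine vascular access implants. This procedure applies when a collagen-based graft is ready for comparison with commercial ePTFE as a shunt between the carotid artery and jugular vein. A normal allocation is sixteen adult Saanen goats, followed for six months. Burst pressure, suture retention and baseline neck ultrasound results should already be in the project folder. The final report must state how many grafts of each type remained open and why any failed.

1. Implant one graft per goat. Leave the other jugular alone, or sham-operate if a surgical control is required. This is the most important decision. Using both sides saves animals, but both materials provoke venous stenosis, and collaterals may not compensate. Brain edema can then force euthanasia at around four weeks. Sparing one jugular keeps a drainage route, although the grafted vein may still narrow.

2. Randomize material and side so that they are not confounded. Assign eight goats to each material, four left and four right. Check power before promising a patency comparison, since small groups establish only feasibility.

3. If two grafts per goat cannot be avoided, settle neurological humane endpoints first and watch a small initial group beyond four weeks. Enroll n/(1 − p) to finish with n, provisionally setting the loss fraction p to one third. Sixteen completers would require twenty-four goats.

4. Image the grafts and both jugulars weekly, because graft flow alone can be falsely reassuring. Bilateral narrowing threatens the brain first, so obtain prompt veterinary review and check more often, even if the goat seems well.

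5. Treat head swelling, dullness, head pressing, ataxia, blindness or seizures as emergencies. These can appear while grafts are still open.

6. Section the venous anastomosis and outflow vein of each failed graft, because neointimal hyperplasia can be mistaken for thrombosis. Examine the brain after every early death so that edema is not missed.

7. Recalculate patency with every implant in the denominator. Goats lost to stenosis are not missing at random, and a survivors-only figure will be too high.

8. Compare this guidance with your own scans and necropsies, and update p. Experience differs among laboratories, the frequency of the hazard is poorly known, and neither the single-graft design nor the scan schedule is a tested remedy.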